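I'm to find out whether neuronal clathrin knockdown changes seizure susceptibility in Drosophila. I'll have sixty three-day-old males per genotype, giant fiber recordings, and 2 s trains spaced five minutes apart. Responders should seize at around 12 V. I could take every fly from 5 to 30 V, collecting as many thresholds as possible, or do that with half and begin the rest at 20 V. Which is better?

The first option treats each failed attempt as though it left the animal untouched. But responses often shrink with exposure, probably through adaptation, and two groups needn't adapt alike. I'm reminded of poorly coordinated mutant mice that match normal mice on a rotating rod after earlier sessions, possibly because identical practice helps them more.

My flies' earlier sessions would be the 5 and 10 V trains. If those dampen the knockdown more, I'd report resistance that my own procedure had produced. Weak trains can apparently protect flies even across five-minute rests, and unequally by genotype, so I can't enter a non-responder as "threshold above 30 V".

I'll split them at random, then: thirty per genotype on 5, 10, 15, 20, 25 and 30 V, and thirty on 20, 25 and 30 V, stopping at the first seizure. I'll compare fractions seizing within each arm by Fisher's exact test, and claim lower baseline susceptibility only if the knockdown resists in both.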